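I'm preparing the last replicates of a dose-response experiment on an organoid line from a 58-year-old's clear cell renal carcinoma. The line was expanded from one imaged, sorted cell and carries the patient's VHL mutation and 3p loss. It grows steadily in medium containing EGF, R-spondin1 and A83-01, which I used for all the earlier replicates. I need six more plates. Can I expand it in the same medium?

Changing the recipe on reflex would make your final replicates differ from the earlier ones, with no gain in purity. Carry on with the same medium.

R-spondin1 and A83-01 cause trouble when a culture contains normal kidney epithelium, as freshly dissociated tumours often do. They help those cells grow, while the carcinoma can generally do without them. In that setting, you would omit both, retain EGF, and check the choice by withdrawing factors from tumour and normal cultures in parallel.

Your line, however, descends from a single cell and carries the tumour's alterations. It has no normal population for those supplements to favour.

Expand it on your usual schedule, keeping the passage range close to that of the previous runs. Use the same seeding density, matrix concentration and drug exposure time, and the same reagent lots where possible. Put vehicle controls on all six plates, and normalise each plate to its own controls. Complete your routine identity and mycoplasma checks, then fit the curves and analyse the replicates together as planned.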